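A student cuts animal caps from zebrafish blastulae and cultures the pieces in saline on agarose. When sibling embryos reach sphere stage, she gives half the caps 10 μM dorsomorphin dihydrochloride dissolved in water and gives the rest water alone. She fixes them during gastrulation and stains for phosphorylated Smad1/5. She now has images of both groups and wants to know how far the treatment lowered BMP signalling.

**1. What would a hasty verdict get wrong?**

It would reject her data because no chorion removal step is listed.

**2. When does that omission matter?**

It matters when embryos are dosed inside their chorions, which reportedly weakens dorsalization by this aqueous salt at 10 μM. Her caps were cut out beforehand, so no chorion separated them from the drug.

**3. How should she proceed?**

She should analyse the images as usual, subtracting background, averaging nuclear intensity within each cap, and comparing treated caps with water controls.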